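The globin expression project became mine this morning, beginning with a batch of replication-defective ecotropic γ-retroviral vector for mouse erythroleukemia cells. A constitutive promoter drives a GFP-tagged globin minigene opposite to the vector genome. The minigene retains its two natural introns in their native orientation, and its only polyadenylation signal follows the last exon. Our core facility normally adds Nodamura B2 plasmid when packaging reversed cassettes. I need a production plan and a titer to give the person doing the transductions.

The introns make me pause over B2. It can become a liability when a vector has a genome-sense intron holding an antisense polyadenylation signal just beyond the inverted promoter. That arrangement cuts off the opposing transcript before much double-stranded RNA can form, leaving B2 with no benefit to offset its cost.

These introns simply belong to globin. They are spliced from the minigene's message, and transcription continues through the last exon. I therefore still have a long RNA complementary to the genome, and the facility's reason for using B2 holds. I will proceed normally.

1. I will confirm that the plasmid in the tube matches the map, then seed healthy producer cells.

2. I will cotransfect transfer, packaging, ecotropic envelope and B2 plasmids in the facility's usual amounts. B2 suppresses the response to double-stranded RNA, although I should expect it to recover only part of the lost titer.

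3. The next day, I will change the medium and look for GFP. Nothing interrupts this cassette, so the producers ought to fluoresce. A dark dish would send me back to check the transfection and the construct.

4. About two days after transfection, I will collect and filter the supernatant, then put serial dilutions on a known number of mouse target cells.

5. Once GFP has developed, I will use untreated cells to set the gate and choose wells with fewer than 20% positives. Multiplying the positive fraction by cells seeded and dividing by milliliters of supernatant gives transducing units per mL. Heavier doses would undercount because some cells receive several copies.

6. If anyone wants to know how much B2 contributes here, I will make at least three paired preparations with and without it, equalizing DNA with empty plasmid.

For this batch, B2 stays in, and I will hand over the stock with its measured titer.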